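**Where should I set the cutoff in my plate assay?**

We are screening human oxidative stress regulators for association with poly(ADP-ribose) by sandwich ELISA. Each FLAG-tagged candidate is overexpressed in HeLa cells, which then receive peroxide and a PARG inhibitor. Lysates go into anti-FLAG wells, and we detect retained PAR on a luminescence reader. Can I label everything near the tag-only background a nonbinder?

You cannot do that yet, whatever the cutoff. Your wells perform a co-immunoprecipitation, and each candidate depends on the PAR made in its own culture. One that suppresses production will read as background even if it binds well. CHD6 is a documented suppressor, and inhibiting PARG does not restore the missing polymer. Your candidates each need checking.

Measure total PAR in every transfection, including tag alone, after an hour of 5 µM PARG inhibitor with or without 1 mM peroxide. Keep the ELISA calls for candidates that preserve induction.

For the rest, reverse the capture. Attach biotin-PAR to streptavidin-agarose and block spare sites with biotin. Prepare lysates without peroxide treatment, adding protease, PARP and PARG inhibitors, and tumble 2 mg with 5 µL of packed beads at 4°C for two hours. Wash, elute and immunoblot for FLAG, including inputs.

Call a hit when the candidate appears on PAR beads but not biotin-only beads and the tag control is clean. Trust negatives only when a known binder works. Hits may still be indirect until confirmed with purified protein.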